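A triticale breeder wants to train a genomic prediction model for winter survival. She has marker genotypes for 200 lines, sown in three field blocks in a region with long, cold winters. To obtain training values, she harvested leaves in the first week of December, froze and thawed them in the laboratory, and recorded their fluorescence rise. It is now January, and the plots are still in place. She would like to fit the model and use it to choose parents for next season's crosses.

**1. The usual move is to train on the December readings. What is wrong with that?**

Readings from recently hardened leaves are poorly related to survival. A model could predict them accurately in cross-validation and still choose the wrong parents. She needs new values from intact leaves gathered around February, after weeks of frost and before growth restarts. Why late leaves work better remains uncertain.

**2. How should she produce those values?**

She bags about ten visibly healthy leaves per line, from all blocks, with ice. In darkness, she cools them from 0 to −18 °C at 1.5 °C hourly, holds them for four hours, and warms them at the same pace to 2 °C. Following 30 minutes of dark adaptation at room temperature, a saturating pulse gives Fo (initial), F300 (300 µs), FJ (2 ms) and Fm (peak). She then calculates these quantities:

- φPo = 1 − Fo/Fm
- VJ = (FJ − Fo)/(Fm − Fo)
- Mo = 4(F300 − Fo)/(Fm − Fo)
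- TRo/CS = φPo × Fo
- ETo/CS = TRo/CS × (1 − VJ)
- RC/CSo = TRo/CS × VJ/Mo
- RC/CSm = RC/CSo × Fm/Fo

The last four describe trapping, electron transport and reaction-center density. They are her training traits, with larger values indicating hardier lines.

**3. With no survival counts, how can she judge whether they belong in the model?**

Using line means from one date, she correlates each trait with dissipation, Fo − TRo/CS. She wants four negative coefficients, typically −0.4 to −0.8. Positive or mixed signs call for a later harvest before any fitting. Next, she expects positive correlations, generally over 0.7, with transport per reaction center, (Mo/VJ)(1 − VJ). Missing those is only a caution about field damage. Because these rules rest on hindsight, her chosen parents should also pass a whole-plant regrowth test.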